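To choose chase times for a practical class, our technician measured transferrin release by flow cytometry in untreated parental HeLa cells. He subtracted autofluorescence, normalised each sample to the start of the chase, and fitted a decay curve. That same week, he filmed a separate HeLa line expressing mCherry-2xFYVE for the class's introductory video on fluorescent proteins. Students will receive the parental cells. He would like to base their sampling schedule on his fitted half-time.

A release curve records how fast transferrin leaves, whichever route it takes. That matters when cells express a PI3P probe or have reduced Vps34 activity, because they can lose the central Rab11a compartment and still release transferrin normally. Here the probe is confined to the line in the video. The measured cells were untreated parental cells, and he needs only their release rate.

His analysis is sound. He should schedule samples at zero and at about half, one, two and four times the fitted half-time, keeping the same medium and temperature.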